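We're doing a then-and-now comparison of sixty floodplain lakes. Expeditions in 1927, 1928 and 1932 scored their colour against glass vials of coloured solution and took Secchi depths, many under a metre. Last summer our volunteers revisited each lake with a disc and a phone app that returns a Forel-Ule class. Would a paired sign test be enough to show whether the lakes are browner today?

It would, provided the vials covered the app's range. The expeditions may have packed just the Forel series, 1-11, without mentioning that Ule, 12-21, was missing. Unchanged brown lakes would then all seem browner today.

Examine each expedition year separately, concentrating on lakes where the disc disappeared within about 2 m. If such lakes commonly reach 12 now but virtually never did that year, assume a probable ceiling, especially if scores bunch at 11. Leave out that whole expedition, clear lakes included. Should all three fail, compare Secchi depths instead.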